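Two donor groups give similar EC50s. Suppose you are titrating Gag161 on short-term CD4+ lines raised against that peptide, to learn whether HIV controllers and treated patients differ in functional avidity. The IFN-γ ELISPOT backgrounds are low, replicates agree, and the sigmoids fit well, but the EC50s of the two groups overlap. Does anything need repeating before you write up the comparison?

Check which peptide the lines recognize, since that determines whether there is more to find. Similar EC50s conceal a group difference with Gag293, where controller lines go on responding at doses too low for most treated-patient lines. For that peptide, you would titrate to background, compare the last concentration giving at least twice background, and see whether the gap remains once each curve is scaled to its top response.

These lines are specific for Gag161. Their low-dose responses do not set controllers apart from treated patients, so the EC50 comparison is not hiding a difference there. Adding dilutions to search for one would only use up cells.

The ordinary quality checks are all that apply, and clean backgrounds, consistent replicates and good fits satisfy them. Overlapping values are a legitimate result. Plot log EC50 for every line and give the group difference with its confidence interval, so that readers can judge its precision. Repeat nothing, and report that you detected no difference in functional avidity for Gag161.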